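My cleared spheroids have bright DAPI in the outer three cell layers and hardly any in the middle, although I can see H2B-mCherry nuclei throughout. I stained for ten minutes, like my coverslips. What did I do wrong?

Most likely, ten minutes just wasn't long enough. The outer nuclei bind DAPI as it diffuses in, so the stain advances slowly and needs hours to reach the middle. Your H2B-mCherry is made inside the cells, and seeing it throughout suggests that the clearing worked reasonably well.

For the next batch, I'd do this:

1. Permeabilize the fixed spheroids in PBS with 0.5% Triton X-100 for 1 to 2 hours at room temperature.
2. Stain with 2 to 5 µg/mL DAPI in PBS with 0.1% Triton. Use 0.5 to 1 mL for a handful of spheroids so there is plenty of dye.
3. Rock gently overnight at room temperature in the dark. Allow 48 hours if they are very compact or over about 500 µm across.
4. Wash three times for 30 minutes, then clear as before. If your protocol has a detergent-heavy clearing step, stain after that and before index matching.

The other possibility is optical loss, because 405 nm light penetrates less well than the light exciting mCherry. You can check this in your existing stacks. An evenly bright shell, including the side farthest from the objective, points to poor dye penetration, while signal that fades with depth and stays dim on the far side points to optics. If it's ambiguous, cut a spheroid in half and image the cut face. A center that is still dark never got the dye.

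For optical loss, clear for longer, match the objective's immersion to your clearing medium as closely as possible, and increase laser power with depth. Failing that, use a far-red DNA stain such as TO-PRO-3 at about 1 µM overnight, imaging it sequentially with mCherry.

Hang on to the current spheroids. If the clearing was aqueous, you can usually wash them back into PBS, restain and clear again. And if you only need nuclear counts or positions, the mCherry images may already be enough.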